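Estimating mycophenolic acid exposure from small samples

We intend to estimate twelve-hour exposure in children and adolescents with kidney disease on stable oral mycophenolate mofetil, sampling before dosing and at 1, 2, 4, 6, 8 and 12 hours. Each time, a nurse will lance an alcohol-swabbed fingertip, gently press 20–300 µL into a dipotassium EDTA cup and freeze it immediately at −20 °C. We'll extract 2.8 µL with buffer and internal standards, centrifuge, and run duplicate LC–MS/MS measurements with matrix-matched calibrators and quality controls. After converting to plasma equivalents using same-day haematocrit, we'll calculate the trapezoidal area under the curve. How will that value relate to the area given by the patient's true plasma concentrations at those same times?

Freezing lyses the cells, so the assay measures whole-blood concentration. Mycophenolic acid is strongly albumin-bound and stays almost entirely in plasma, so the cells essentially dilute it. Dividing by one minus the haematocrit corrects this: at a haematocrit of 0.35, 2.6 mg/L in blood corresponds to 4.0 mg/L in plasma. Using the same-day value also accounts for renal anaemia.

Could fingertip blood misrepresent circulating blood? Hard squeezing can dilute it with tissue fluid, but gentle pressure should add little. Capillary and venous concentrations can also differ during rapid absorption, but that difference is brief and contributes little to a twelve-hour area. Prompt freezing limits metabolite breakdown, and matrix-matched calibration with internal standards accounts for extraction losses and ion suppression. Any peak between sampling times is missed equally by both curves.

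The converted area should therefore closely match the plasma area at those same times, within ordinary sampling and assay error of roughly 10–15%, with no substantial systematic bias.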